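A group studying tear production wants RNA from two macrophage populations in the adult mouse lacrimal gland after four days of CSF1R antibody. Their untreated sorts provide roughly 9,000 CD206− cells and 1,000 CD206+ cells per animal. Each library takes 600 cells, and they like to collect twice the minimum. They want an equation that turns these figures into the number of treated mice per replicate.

A sorted cell must be present after treatment and then be recovered. If recovery is unchanged, treated yield equals baseline yield B times retained fraction r.

Calling the two retentions r₁ and r₂, overall retention here is 0.9r₁ + 0.1r₂. Even eliminating the rarer population moves that total by at most ten percentage points, so totals reveal little about r₂. Developmental dependence on CSF1R cannot supply it either, because established cells may withstand brief blockade. In the submandibular gland, CD11c+CD206− cells decline steeply, whereas CD206+ outcomes conflict between labs. Neither outcome can be presumed for lacrimal tissue.

Pooling n mice gives nBr cells. Requiring C cells with safety factor S therefore gives n ≥ CS ÷ (Br), which must hold for both populations. Assuming provisionally that both retentions are 0.1, rounding up gives two and twelve mice, so budget twelve.

Now measure each r as treated divided by isotype counts per gland in a pilot of the intended regimen. Check the recovery assumption on IBA1/CD206 sections. Whichever population has the smaller Br sets the final number.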